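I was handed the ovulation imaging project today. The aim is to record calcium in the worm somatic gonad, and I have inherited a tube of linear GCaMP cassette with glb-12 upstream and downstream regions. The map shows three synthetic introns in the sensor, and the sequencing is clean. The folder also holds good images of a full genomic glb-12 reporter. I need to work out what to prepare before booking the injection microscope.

Those images came from the whole gene, whereas my cassette has only its flanks. That matters, because glb-12 needs its native introns for somatic gonad expression. The synthetic ones won't do that job. I could pick perfectly good marker-positive lines and have nothing to record.

I can keep the cassette and supply the introns separately. I'll run three PCRs on genomic DNA, for intron 1, introns 2 plus 3, and intron 4, and purify the products. Each goes in at 2–6 ng/µL, with GCaMP at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. Presumably everything ends up in one array. It isn't known which intron matters, so I'll use all three products.

I have no figure for how much this helps, so I'll also make lines without fragments and keep the genomic reporter as a reference. I'll look at ten or more animals from several lines, watching through ovulation because resting GCaMP is dim. Since arrays are mosaic, only animals with clear somatic gonad signal will count.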